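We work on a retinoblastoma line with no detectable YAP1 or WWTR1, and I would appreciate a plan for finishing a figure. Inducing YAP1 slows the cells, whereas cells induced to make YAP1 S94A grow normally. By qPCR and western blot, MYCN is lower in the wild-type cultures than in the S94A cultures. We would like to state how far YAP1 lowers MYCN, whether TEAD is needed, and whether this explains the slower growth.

First find out which culture moved. Your difference could come from wild-type lowering MYCN, S94A raising it, or both. In virus-positive Merkel cell carcinoma, which also silences these proteins, S94A can elevate T antigen while wild-type reduces it. That precedent is narrow and may not extend to retinoblastoma, but it means healthy growth cannot qualify S94A as a baseline.

1. Make a third line with inducible GFP in the identical backbone. This is the essential addition. Split every line into induced and uninduced flasks.
2. Use a pilot to choose timing and replication, since even a halving can miss significance by qPCR. Start with RNA on day 3, provided viability is intact, and protein, viability and EdU on day 6. Break up aggregates enzymatically before counting.
3. Check that both YAP1 proteins appear and that only wild-type activates the TEAD target CCN1.
4. With ΔCt = Ct(MYCN) − Ct(reference), calculate each line's log2 response as L = ΔCt(uninduced) − ΔCt(induced), assuming efficient amplification.
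5. Report W = L(wild-type) − L(GFP) and M = L(S94A) − L(GFP) as separate bars, with two-sided tests. The fraction of MYCN RNA remaining under YAP1 is 2^W. See whether the blots agree.
6. If W is negative and M is zero or positive, you have support for repression through TEAD, possibly indirect. If both are similarly negative, consider stress or another pathway. If W is zero and M is positive, the apparent repression came entirely from the mutant.
7. Should repression hold up, express MYCN constitutively, alongside an inactive version as a control. Blot to confirm that it persists during induction, then repeat the EdU assay. Recovery would indicate that MYCN loss contributes to the slowdown.

If you later sequence the RNA, contrast each construct with GFP and exclude a wild-type hit only when S94A shifts it the same way.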